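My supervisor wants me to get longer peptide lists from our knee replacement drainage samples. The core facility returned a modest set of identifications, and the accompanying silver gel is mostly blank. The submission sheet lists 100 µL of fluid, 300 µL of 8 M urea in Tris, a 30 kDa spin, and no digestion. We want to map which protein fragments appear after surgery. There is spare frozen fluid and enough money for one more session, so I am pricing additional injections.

Before spending that money, I should notice that both weak readouts come after the same urea-only filtration. It is a poor way to recover wound peptides, and reinjection can only sample what reached the collection tube. The useful change belongs before the spin.

Using one patient's spare fluid, I will repeat the original volumes in triplicate with fresh urea in 10 mM Tris, pH 7.4. I will supplement one tube with RapiGest to 0.05% and another with trifluoroacetic acid to 0.1%. All three get half an hour at room temperature, half an hour at 14,000 g on rinsed 30 kDa regenerated cellulose, and a 100 µL buffer wash collected into the filtrate.

About 22 µL per lane on a silver-stained Tricine gel should reveal whether the additives help. Support for these exact conditions is thin, so I want to see the gain in our material. The session can then compare unique peptide counts, since parent protein totals might hide an improvement. Repeat injections become worthwhile once I have settled the buffer.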